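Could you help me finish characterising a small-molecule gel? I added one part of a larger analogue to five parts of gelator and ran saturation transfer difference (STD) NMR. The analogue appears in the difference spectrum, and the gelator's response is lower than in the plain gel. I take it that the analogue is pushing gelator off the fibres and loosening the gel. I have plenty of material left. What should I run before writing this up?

First find out where each compound resides. Your reading assumes a fixed number of sites, which fibres do not have. A larger analogue can co-assemble while still exchanging, and gelator STD can fall whether the gel stiffens, softens or stays the same.

Start with mixed and plain gels at identical gelator concentration. When their signals stop changing, quantify fully relaxed proton spectra against a coaxial standard. The solid fraction is 1 − visible/total concentration.

Next, examine the wet gels by carbon-13 cross-polarisation magic angle spinning NMR, which sees rigid material. Broad analogue peaks support incorporation. Sharp ones matching the pure analogue call for powder diffraction to check for separate crystals.

Then collect STD from 0.25 to 6 seconds, fit STD(t) = STDmax[1 − exp(−kt)] and compare initial slopes, STDmax × k.

If the analogue is incorporated and more gelator is solid, your gel may actually be stiffer. Weak STD without rigid analogue suggests surface contact, while extra dissolved gelator would favour softening. This scheme has had little testing across gelators, so measure the storage modulus before you write.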